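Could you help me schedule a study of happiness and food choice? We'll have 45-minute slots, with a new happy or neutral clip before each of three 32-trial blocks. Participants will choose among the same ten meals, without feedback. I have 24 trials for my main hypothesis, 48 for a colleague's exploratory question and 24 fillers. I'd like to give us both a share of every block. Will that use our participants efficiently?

Sharing is efficient only if the blocks are interchangeable, and yours differ in how much treatment has gone before. An ongoing challenge frequently does less than a newly applied one. Virologists meet this with a drug that stops cell compartments acidifying: it can leave virus yield intact if present all along, but cut it sharply when introduced during rapid replication. The cells possibly adjust, though that isn't established.

Your first clip is the new challenge, and the others prolong it. Sixteen of your main trials would fall where sensitivity is likely to be lower, making a real effect easier to miss.

Successive clips can go on changing how people say they feel while doing much less to what they choose. We don't know why, but your schedule may give up a third to a half of the effect, which could mean two to four times the recruitment. Put your 24 trials in block one with only the necessary fillers, and preregister that group contrast. Move the exploratory trials to blocks two and three, and tell your colleague to expect them to understate mood effects, however good the ratings look.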